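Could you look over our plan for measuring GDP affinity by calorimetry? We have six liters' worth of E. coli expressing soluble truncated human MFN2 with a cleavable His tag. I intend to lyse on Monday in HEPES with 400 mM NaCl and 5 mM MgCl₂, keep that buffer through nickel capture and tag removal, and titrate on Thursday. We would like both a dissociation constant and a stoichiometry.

What catches my eye is the magnesium and moderate salt in your lysis buffer. Under those conditions MFN2 retains host nucleotide and stays mostly dimeric, so your GDP would meet many sites that are already filled.

Make everything before gel filtration magnesium-free, at pH 7.5 and 4 °C, with 2.5 mM β-mercaptoethanol. Lyse in 50 mM HEPES, 1 M NaCl, 30 mM imidazole, 1 mM PMSF and 1 µM DNase I. Wash the nickel resin with 20 mM HEPES, 1 M NaCl and 30 mM imidazole, then raise imidazole to 300 mM to elute. Cleave during overnight dialysis against 20 mM HEPES and 800 mM NaCl. Remove the protease, reload the resin and recover the protein with wash buffer. Finally, gel-filter into 20 mM HEPES, 150 mM KCl and 5 mM MgCl₂.

On Thursday, start with 80 µM protein and 1–2 mM GDP in the syringe. Even empty protein may fit to as little as half a site per molecule, so establish occupancy beforehand by HPLC of a denatured aliquot.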